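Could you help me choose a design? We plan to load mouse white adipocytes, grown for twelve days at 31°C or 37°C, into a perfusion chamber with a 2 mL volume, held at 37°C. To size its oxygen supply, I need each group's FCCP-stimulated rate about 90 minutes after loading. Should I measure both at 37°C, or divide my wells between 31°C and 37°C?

You are putting differently adapted cells under one condition, which can understate what one group could do elsewhere. A peptide-repaired receptor, for instance, looks worse than it can be in a cell fusion assay timed for the intact version. With your cells, 37°C can conceal a higher maximum that the cool-grown group displays at 31°C, though the basal increase persists.

That may well happen, but it misleads only if you draw conclusions about capacity or reserve beyond the assay conditions. Your chamber runs at 37°C, so any ceiling at that temperature belongs in your answer.

Use all your wells at 37°C. Equilibrate for 90 minutes, titrate FCCP, and size the supply from the total peak oxygen consumption, scaled to the number of cells loaded.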